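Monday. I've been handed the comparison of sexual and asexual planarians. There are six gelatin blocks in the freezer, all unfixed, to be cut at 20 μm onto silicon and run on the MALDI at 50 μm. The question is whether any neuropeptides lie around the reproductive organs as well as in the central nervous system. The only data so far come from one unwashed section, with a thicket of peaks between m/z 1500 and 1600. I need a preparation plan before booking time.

Those peaks mean I have to wash, and washing means getting liquid back out of very weak tissue. That is my real risk. Nitrogen could leave cracks right through the regions I need to tell apart, and 50 μm pixels won't hide that.

Would the desiccator be kinder? I shouldn't count on it. The stress is probably capillary, about 2γ/r, with γ the surface tension and r the pore radius. Isopropanol gives around 0.4 MPa at 100 nm, and evaporation rate appears nowhere in that expression. I need to get rid of the interface itself, so I'll book the cleanroom's CO₂ critical point dryer and do the washes beside it.

1. I'll photograph each chip, then give it 10 s in ice-cold 150 mM ammonium acetate and, at once, 30 s in pure isopropanol.
2. It goes directly under about 10 ml of isopropanol in the chamber. If it dries in my forceps, I've defeated the purpose.
3. I'll run in bone-dry liquid CO₂, slowly for 90 s and normally for 30 s, then purge for 4 min. This dryer may need longer to clear the alcohol.
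4. The hold is 4 min above both 1200 psi and 31 °C.
5. I'll ease down to 550 psi, keeping things warm against condensation, then vent and photograph again.
6. I'll sublime α-cyano-4-hydroxycinnamic acid to about 0.2 mg/cm², then extract in the humidity chamber with 1 ml of 5% acetic acid, at 85 °C for 225 s.

Support for this is qualitative, from a single species, and I could still lose some tissue. I'll start with spare sections. I want matching photographs, the thicket gone, and known neuropeptides over the ganglia, judged against a nuclear-stained neighbor. If anyone asks for lipids too, that needs its own validation, since these solvents may strip them.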